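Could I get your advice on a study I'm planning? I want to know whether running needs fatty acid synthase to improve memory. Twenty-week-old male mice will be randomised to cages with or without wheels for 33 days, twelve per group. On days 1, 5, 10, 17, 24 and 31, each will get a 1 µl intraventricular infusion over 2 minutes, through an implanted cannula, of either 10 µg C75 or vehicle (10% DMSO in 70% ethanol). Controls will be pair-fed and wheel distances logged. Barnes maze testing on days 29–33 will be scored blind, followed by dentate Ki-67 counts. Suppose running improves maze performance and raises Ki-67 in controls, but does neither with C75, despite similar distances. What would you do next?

I picture the mouse on a dosing day: it is held, connected, and given a microlitre of mostly ethanol over two minutes. Cells lining the ventricle meet concentrated solvent before it disperses, so some local injury is plausible. Could that explain the result? The half milligram or so of ethanol dilutes and clears quickly, and control runners receive it too yet still benefit. Solvent might sensitise the tissue to C75, but it cannot alone explain the difference.

Over the following hours, a C75 mouse probably eats less and may feel unwell. Pair-feeding and similar distances remove the obvious explanations, but on day 31 this happens midway through maze testing, and its progenitors are sampled about two days later. Am I measuring a month of blocked adaptation or a recent dose? To erase the benefit, acute illness would have to flatten performance or proliferation substantially, which should also show in sedentary C75 mice. If they resemble sedentary controls, and the runners' advantage is already missing on days 29 and 30, I would consider that unlikely.

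Inside a progenitor, C75 meets more than fatty acid synthase. It also affects CPT1 and is a reactive electrophile, and its concentration near the infusion is high. This is the uncertainty I would spend the next experiment on, because none of the planned controls identifies the target.

I would take the result as evidence that C75 blocks the benefits of running, provided the running-by-drug interaction supports it. Next I would delete Fasn inducibly in adult neural progenitors, or knock it down in the dentate, and repeat the four groups, confirming reduced lipid synthesis. I would add an EdU pulse with later NeuN staining to follow new neurons, and check existing sections for ventricular damage. Losing the running benefit again, with baseline performance preserved, would make a strong case that the enzyme is required.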